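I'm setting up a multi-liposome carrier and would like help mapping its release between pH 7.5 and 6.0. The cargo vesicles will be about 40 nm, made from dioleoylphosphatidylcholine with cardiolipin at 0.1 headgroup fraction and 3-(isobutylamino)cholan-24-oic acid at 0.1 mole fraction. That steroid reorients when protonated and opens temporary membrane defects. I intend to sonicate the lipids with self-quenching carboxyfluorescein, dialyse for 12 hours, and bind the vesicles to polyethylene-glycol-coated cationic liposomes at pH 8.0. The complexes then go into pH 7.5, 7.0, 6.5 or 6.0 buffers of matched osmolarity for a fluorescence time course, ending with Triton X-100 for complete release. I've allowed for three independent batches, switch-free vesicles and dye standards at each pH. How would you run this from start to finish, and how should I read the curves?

Carboxyfluorescein reports dilution out of the vesicles, but also pH. With a pKa near 6.4, it is severalfold dimmer at pH 6.0 than at 7.5, enough to hide release in raw traces. Your standards and a Triton endpoint at each pH largely correct this.

Protonation also helps the dye cross intact bilayers, so even an inactive switch could give more leakage at pH 6.0. Binding to cationic liposomes might add some. I would expect this background to be slower than release through defects, and your switch-free vesicles measure it, provided they are complexed identically.

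Hydrate the lipid film with roughly 50 to 100 mM dye at pH 8.0, sonicate with cooling, check size, and dialyse against several changes of buffer osmotically matched to the interior. Confirm strong dequenching with Triton. Add the cationic liposomes at a fixed ratio below saturation, checking size and dye retention. Dilute into each buffer at constant temperature, verify the final pH, and record immediately for about an hour before adding Triton. Keep the lysed signal within the linear range, and include Triton in a set of standards.

Calculate fractional release as (F − F0)/(FTriton − F0). Estimate F0 from intact switch-free complexes at the same pH, scaled by their Triton signal, so that a burst during mixing is not subtracted away. Compare initial rates and release at fixed times. Excess release over the switch-free complexes that grows with acidity demonstrates switching, while overlapping curves mean none is detectable, even if both rise. An early plateau below 100% would fit defects that reseal.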